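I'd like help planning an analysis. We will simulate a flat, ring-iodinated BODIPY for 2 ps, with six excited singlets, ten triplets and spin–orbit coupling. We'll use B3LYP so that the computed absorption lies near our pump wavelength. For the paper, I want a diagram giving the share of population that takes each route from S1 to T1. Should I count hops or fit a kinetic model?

Either will faithfully report the routes that your energy levels allow, and only one of those levels has been tied to anything real. Branching depends on relative gaps. If a method shifts one family of states much more than another, it reweights the routes while leaving the spectrum looking fine.

Your pump addresses a ππ* state, whose coupling to the neighbouring ππ* triplets is feeble. The large couplings lead to high nπ* states, in which charge moves from an iodine lone pair onto the ring. B3LYP brings these down by more than 1 eV. Their mixing will be overstated, so your diagram may give them too much traffic, though the size of that error in dynamics is untested.

Settle the levels first. Use ADC(2) at the ground-state geometry, with ten or more roots per spin, to locate the nπ* and C–I σ* states. The orbital overlap Λ helps with labels: expect 0.15–0.2 for nπ* and 0.45–0.75 for ππ*. Switch to a functional that gets those high states about right, probably M06-2X or Tamm–Dancoff BHLYP, and shift your excitation window to its higher S1. Confirm that your sixteen states still contain the strong partners, and then count net transfers by orbital character.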